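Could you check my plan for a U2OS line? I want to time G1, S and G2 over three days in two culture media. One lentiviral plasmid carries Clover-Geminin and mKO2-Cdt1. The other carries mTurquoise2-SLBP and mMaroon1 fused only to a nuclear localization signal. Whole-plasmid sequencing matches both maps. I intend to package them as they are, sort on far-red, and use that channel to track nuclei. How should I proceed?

The colors in these movies arise because cells destroy the Cdt1, SLBP and Geminin reporters at different points in the cycle, while a fourth protein stays visible. In the published FUCCI-4 set, that protein is the linker histone fusion H1-Maroon1, whose stable lentiviral expression can slow U2OS proliferation, although the evidence is limited. Your far-red protein has only a localization signal attached. There is no histone fusion to remove, so go ahead with your plasmids unchanged.

1. Package the two vectors separately and transduce the cells with both. Keep parental cells growing alongside them.
2. Expand the culture, and sort it while it is asynchronous, at least 48 hours after a split.
3. Gate on live, single, far-red-positive cells, using the parental cells as the negative control. Far-red identifies only one vector, so also require Clover or mKO2 signal. Collect the main cycling population, leaving out the extremes of brightness as you ordinarily would.
4. Freeze stocks early, and return to them within a month to limit drift.
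5. Make the routine checks for a new line by comparing its growth with parental growth and its phase gates with DNA content.
6. Record a full three-day pilot to confirm that the cells tolerate the illumination.
7. Segment nuclei in far-red, and subtract the background in a ring around each nucleus from each reporter. Your marker will disperse when the nuclear envelope breaks down, so inspect the links between mothers and daughters.
8. Assign G1 where Cdt1 is present and Geminin is low, S where Geminin is rising and SLBP persists, and G2 where Geminin is highest and SLBP is falling. Subtract each phase's entry time from its exit time, and compare the media across independent cultures.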